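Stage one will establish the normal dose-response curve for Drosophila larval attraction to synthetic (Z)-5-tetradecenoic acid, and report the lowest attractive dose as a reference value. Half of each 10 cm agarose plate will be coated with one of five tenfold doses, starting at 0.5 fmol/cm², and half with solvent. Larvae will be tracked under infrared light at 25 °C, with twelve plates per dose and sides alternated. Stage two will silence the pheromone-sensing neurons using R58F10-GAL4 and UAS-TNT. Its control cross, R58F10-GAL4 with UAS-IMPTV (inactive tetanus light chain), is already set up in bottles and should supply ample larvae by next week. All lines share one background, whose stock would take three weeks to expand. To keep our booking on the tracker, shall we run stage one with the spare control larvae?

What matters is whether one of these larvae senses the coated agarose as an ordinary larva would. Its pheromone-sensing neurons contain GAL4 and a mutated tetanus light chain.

The mutation stops that chain from cleaving synaptobrevin, which makes it a good control for stage two. There, both groups carry a foreign protein, and any burden they share drops out of the comparison. Stage one has no such cancellation. You would be reporting this larva's own response as normal, which requires the protein to be harmless as well as catalytically dead.

Nothing in the design tells me whether it is, and on mechanism alone I would have guessed so. Only experimental evidence, so far limited, suggests that the inactive toxin can weaken behavior by itself, for reasons that remain unsettled. With this driver and low doses of synthetic pheromone, attraction can fall partway toward that of silenced larvae. A faintly attractive dose could then look neutral, and the reference value would be too high. The effect does not appear with every stimulus, so there is no correction you could apply afterward.

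I would give up next week's booking and wait three weeks for the background stock, which expresses neither toxin. Measure the reference curve in those larvae, keeping your five doses and twelve plates per dose. At the lowest dose that attracts them, test twelve plates of IMPTV larvae alongside to see whether your control falls short.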